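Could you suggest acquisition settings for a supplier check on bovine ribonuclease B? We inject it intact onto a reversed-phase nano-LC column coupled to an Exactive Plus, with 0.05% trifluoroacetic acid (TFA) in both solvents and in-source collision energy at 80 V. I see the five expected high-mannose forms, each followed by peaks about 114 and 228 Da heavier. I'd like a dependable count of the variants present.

Those companions match TFA adducts, and pushing the source to 100 V is unlikely to help. Use the collision cell instead by selecting All Ion Fragmentation at 10 eV, its lowest setting. Most should disappear.

To clear nearly all the rest, keep that on and remake both solvents with only 0.05% difluoroacetic acid as modifier, provided you can tolerate some lost resolution. Merely reducing TFA or mixing the acids won't remove adducts.

This hasn't been widely verified, so compare triplicates with and without cell activation, checking satellite-to-parent ratios and any new sugar losses.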